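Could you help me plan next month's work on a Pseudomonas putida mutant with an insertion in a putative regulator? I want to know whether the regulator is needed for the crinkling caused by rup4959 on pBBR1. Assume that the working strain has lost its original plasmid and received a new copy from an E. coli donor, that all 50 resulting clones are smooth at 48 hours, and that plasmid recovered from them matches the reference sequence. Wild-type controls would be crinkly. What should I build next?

Most people would start by complementing the regulator, and that is the right move here.

It would be premature if you had only a smooth colony from an electroporation plate. According to reports in P. putida, that route can yield rearranged versions of some pBBR1 rup4959 plasmids, whereas conjugation does not. One then has to check the plasmid, replace it and score many clones. Your starting conditions already cover all of this. Smoothness persists throughout the exconjugants with a fresh, intact copy, so another round of curing would add nothing.

Here is the plan.

1. Freeze a few of the verified clones and their plasmid-free parent. Confirm the insertion with a PCR across one junction.

2. Inspect the locus for genes that might be transcribed with the regulator, because the transposon could also reduce their expression.

3. Clone the wild-type regulator with its native promoter into a mini-Tn7 vector, and sequence the insert. Choose a marker different from those on the transposon and cyclase plasmid. A single chromosomal copy avoids heavily overproducing the regulator.

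4. Integrate the construct into the mutant and confirm its position by PCR. Integrate the empty element into both mutant and wild type as controls. All three strains should carry the rup4959 plasmid.

5. Streak several independent isolates of each on selective LB agar, and photograph them after 48 hours at 30°C.

6. Look for crinkling that returns with the regulator but not with the empty element. That result supports a requirement for your gene.

7. If rescue is absent or doubtful, withhold the assignment. Try the whole operon, and make a clean deletion in a fresh background to distinguish the regulator from downstream effects or a second mutation.

Spend next month on the chromosome, beginning with the mini-Tn7 complementation construct.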